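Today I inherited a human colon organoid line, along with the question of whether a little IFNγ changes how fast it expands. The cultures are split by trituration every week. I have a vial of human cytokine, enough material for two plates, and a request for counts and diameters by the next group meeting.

I should let the pieces heal before treating them. In mouse intestinal organoids, even 0.25 ng/mL IFNγ impairs establishment straight after breakage, but not 90 minutes later. I could mistake such losses for slower expansion. Human recovery needs its own check, so I'll pilot immediate dosing against 24 cytokine-free hours, each with matched vehicle. If the rested cultures also suffer, I'll wait longer or use less, remembering that 5 ng/mL can harm human colon organoids despite recovery. I'll provisionally stop after four days, since five can deplete mouse stem cells.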